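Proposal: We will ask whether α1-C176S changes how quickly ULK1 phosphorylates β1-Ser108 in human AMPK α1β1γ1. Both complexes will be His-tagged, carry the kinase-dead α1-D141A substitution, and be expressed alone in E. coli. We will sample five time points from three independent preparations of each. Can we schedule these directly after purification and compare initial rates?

Review: Comparing rates presumes a common starting line, and a mutation can shift that line by disabling something besides its target. Ordinarily this one does. Active wild-type autophosphorylates Ser108 to roughly 60% in bacteria, while C176S, though functional, arrives with none detectable. They would offer ULK1 different amounts of free site, and should also differ in drug response.

That gap, however, requires the parent complex to phosphorylate itself. Both of yours carry D141A, so neither can, and the cysteine replacement has no autophosphorylation to remove. Both will start with Ser108 unoccupied.

Go straight from purification to the time courses, at equal substrate concentrations. Fit the early linear portion of each, and compare the slopes with the three preparations as your replicates.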